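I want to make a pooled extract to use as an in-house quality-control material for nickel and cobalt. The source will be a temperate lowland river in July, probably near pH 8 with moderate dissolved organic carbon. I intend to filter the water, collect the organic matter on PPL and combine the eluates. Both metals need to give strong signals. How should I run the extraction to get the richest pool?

The amount of metal in a PPL extract depends on the pH at which the water was loaded. For river water like mine, pH 2 delivers around double the nickel and quadruple the cobalt of unadjusted water. Protonated ligands probably stick better and carry metal with them.

My instinct is to leave the chemistry undisturbed, but what would that buy me? A control material needs signal, and I have no use for intact fragile complexes. I would just end up with a weaker pool.

So I need 0.7 µm filtrate brought to pH 2 with trace-metal-grade HCl. Each 200 mg cartridge gets 500 mL, followed by about 1 mL of methanol for elution. Before committing the whole carboy, I'll extract replicates with and without acid, each set with its own blanks, and confirm the gain separately for nickel and cobalt.

The vials should read "metal extractable by PPL at pH 2", so that nobody mistakes them for a standard of native complexes. With that check passed, I'll acidify the full batch.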